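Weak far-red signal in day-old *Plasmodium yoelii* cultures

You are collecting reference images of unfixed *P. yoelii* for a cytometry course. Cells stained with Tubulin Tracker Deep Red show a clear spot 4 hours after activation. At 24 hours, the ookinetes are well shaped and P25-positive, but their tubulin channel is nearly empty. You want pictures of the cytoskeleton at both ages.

Suspect poor dye entry. In *P. berghei*, early zygotes stain directly, whereas intact ookinetes barely label despite abundant microtubules. Try 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and then stain at 1:2000 for 45 minutes at room temperature. Expect peripheral signal in only some cells, and record that proportion. Support is limited, labs report mixed outcomes, and *P. yoelii* needs its own test, so stain an untreated portion alongside. Before concluding that dark cells lack microtubules, examine the culture by fixed-cell immunofluorescence.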